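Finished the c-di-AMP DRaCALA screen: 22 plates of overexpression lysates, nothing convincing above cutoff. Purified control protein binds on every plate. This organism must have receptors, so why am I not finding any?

Most likely your lysates contain too little soluble receptor. With trace ligand, the fraction bound depends on protein concentration relative to Kd, so a receptor with a 5 µM Kd present at 0.2 µM binds only about 4% of the label. Your purified control shows that the probe and membrane work, but it doesn't test expression or lysis.

The quickest check is to express that control from the library vector and take it through the whole plate procedure. Alongside it, titrate purified control into empty-vector lysate. If only the spiked sample binds, production is the problem. Check the soluble fractions of a dozen clones by gel or tag blot, then try overnight induction at 16 to 18 °C, resuspension in a tenth to a twentieth of the culture volume, and lysozyme, DNase and three freeze-thaw cycles.

If the spike also binds poorly, suspect degradation or interference by the lysate. Incubate probe with lysate for your usual time and run it on TLC. If it degrades, shorten the incubation and keep it cold. If it survives, dilute or desalt the lysate.

If both controls work, look at what the library could deliver. Several known receptors are membrane proteins or parts of complexes, and these often express badly or are missing. Look up your homologs of KtrA/KtrC, KdpD, OpuCA, PstA/DarA and DarB, confirm those clones, and try their soluble RCK_C, USP or CBS domains where appropriate. Some regulation may also run through riboswitches, which this screen would miss.

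Before repeating 22 plates, rescore each against its own median and median absolute deviation, excluding controls, since including strong positives inflates the cutoff. Retest the top 20 to 30 wells and those homologs from fresh, concentrated lysates, with and without 100 µM cold c-di-AMP. If nothing competes, I'd switch to a c-di-AMP affinity pull-down from your organism's own extract, which can capture native complexes.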